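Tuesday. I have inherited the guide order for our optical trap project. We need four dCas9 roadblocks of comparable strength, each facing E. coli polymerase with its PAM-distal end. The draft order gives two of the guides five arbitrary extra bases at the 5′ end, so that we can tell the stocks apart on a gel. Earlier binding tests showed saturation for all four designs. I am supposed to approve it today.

Those extra bases sit exactly where polymerase starts displacing the guide. Left unpaired, they should increase read-through, probably by giving RNA–DNA separation a head start. Saturation only tells me dCas9 is there before the collision.

I will delete the padding and identify stocks another way. The evidence is slim, so I will also order one padded version and compare it with its plain partner under identical chase conditions. If we later want stronger blocks, I will try a six-base inverted repeat, which bridges the bubble by pairing with the displaced strand.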